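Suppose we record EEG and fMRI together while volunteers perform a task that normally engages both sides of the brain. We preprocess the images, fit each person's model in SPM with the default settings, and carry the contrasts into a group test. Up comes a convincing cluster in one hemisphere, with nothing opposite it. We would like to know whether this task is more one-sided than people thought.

First ask whether the empty side was ever tested. EEG equipment, probably the cables, can darken images locally. SPM discards voxels that fall below 80% of global mean intensity, and one person's loss becomes the whole group's. No statistical threshold brings them back. So lay the group mask and every individual mask over the anatomy, and look for dark patches in each mean functional image. If excluded cortex still has signal, restore it, for instance by refitting with a lower intensity threshold and an explicit brain mask. Confirm coverage before you compare hemispheres.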